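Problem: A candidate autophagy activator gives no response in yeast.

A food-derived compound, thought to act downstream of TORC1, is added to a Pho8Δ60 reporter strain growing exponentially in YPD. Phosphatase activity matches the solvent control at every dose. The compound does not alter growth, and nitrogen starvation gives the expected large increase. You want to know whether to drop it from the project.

Possible cause: Dividing cells dilute the activated reporter as it forms. At a 90-minute doubling time they store roughly two hours of output, so moderate induction can vanish into background. Unchanged growth offers no protection, and the starvation control is flattered by its lack of division.

Remedy: Repeat the test with division blocked.

1. Adjust at least three log-phase cultures to OD600 0.3, preferably in synthetic medium, and save starting samples.
2. Add fresh hydroxyurea to 200 mM, then divide each between compound and solvent. Do not arrest with rapamycin, which inhibits TORC1 and induces autophagy.
3. Monitor OD, harvest 15–20 OD units at four and eight hours, and express activity relative to protein.

Interpretation: A progressive increase with compound alone supports induction. An increase with solvent too points to stress from the treatment. No increase in either is a sounder reason to drop the candidate.

Caution: This remedy derives from one Atg13 mutant and may not transfer to compounds. Check that Sch9 stays phosphorylated, and look by electron microscopy for autophagic bodies in pep4Δ cells given the compound without hydroxyurea.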